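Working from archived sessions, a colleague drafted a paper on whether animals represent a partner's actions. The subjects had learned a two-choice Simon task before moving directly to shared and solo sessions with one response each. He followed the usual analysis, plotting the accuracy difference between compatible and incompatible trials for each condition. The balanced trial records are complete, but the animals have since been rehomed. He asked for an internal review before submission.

The plots cannot distinguish a subject unaffected by location from one that responds to everything. The latter lands at 50% on both trial types, producing an empty solo effect that flatters the social account. Nothing in these animals' training taught them to hold back.

He should recover each subject's go response rate, H, and no-go response rate, F, in every condition, and show them beside absolute accuracy, (H + 1 − F)/2. Experience across laboratories is uneven, so he should look before assuming failure.

If H clearly exceeds F, the solo comparison stands, although excluding spatial referencing takes a matched nonsocial control. If both sit near one, the remedy would be to reward withholding to central no-go cues, lengthen the wait gradually, and retest. That can reveal the same kind of effect with no partner present.

Since retesting is impossible here, a failed check means the paper must say that these data cannot establish co-representation. It should not conclude that the animals lack the ability.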